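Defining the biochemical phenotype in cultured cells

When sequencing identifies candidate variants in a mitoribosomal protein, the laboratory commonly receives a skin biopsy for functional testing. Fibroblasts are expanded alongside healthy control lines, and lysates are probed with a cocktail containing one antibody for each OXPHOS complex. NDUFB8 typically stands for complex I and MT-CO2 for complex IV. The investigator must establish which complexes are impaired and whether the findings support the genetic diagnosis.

A report based on the cocktail alone may label a combined deficiency as isolated complex I deficiency, and so cast doubt on a causal variant. Despite being encoded by mtDNA, MT-CO2 can remain at control levels when other complex IV subunits and enzyme activity are reduced. Its preservation implies neither a benign variant nor a mild defect. Residual translation might sustain a long-lived protein, but that explanation is untested.

Two additions are therefore essential: respiratory chain enzyme assays and a blot for nuclear-encoded COX4. Because COX4 (about 17 kDa) migrates close to NDUFB8, it requires a separate membrane, or an antibody from another host read in another fluorescence channel. It must never serve as the loading control.

Where available, whole-cell proteomics against several controls follows. For every subunit, plot log2(patient/control mean), arranged by complex and by large and small mitoribosomal subunit. Groupwide shifts can expose losses that blots overlook, including modest depletion of complex III. Complex II should be preserved, whereas a large-subunit defect may lower both halves of the ribosome.

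Complex IV is then reported as follows.

| Finding | Report |
|---|---|
| Activity is below the reference range. | Deficient |
| Either marker or the subunit group is reproducibly below the control range. | Reduced abundance |
| Activity and several subunits are normal. | Unaffected in these cells |
| Normal MT-CO2 is the only evidence. | Undetermined |

Finally, test causation by introducing wild-type cDNA or a control vector into both patient and control cells. Patient/control ratios, calculated within each vector, should improve only with the cDNA. Rescue may be partial, and uncoupled respiration can reveal recovery that basal respiration barely shows. Conclusions about translation itself require pulse labeling.

The supporting evidence is narrow, and the false-negative rate is unknown. Low MT-CO2 remains informative, and COX4 is not proven superior in every case, so both should be checked against activity. Heart and skeletal muscle may be more severely affected than fibroblasts.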